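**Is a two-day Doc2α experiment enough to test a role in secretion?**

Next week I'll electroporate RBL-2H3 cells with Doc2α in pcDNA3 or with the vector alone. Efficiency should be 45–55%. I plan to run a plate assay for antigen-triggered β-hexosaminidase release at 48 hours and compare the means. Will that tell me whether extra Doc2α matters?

A quick comparison could tell you that Doc2α does nothing when it really does something. Munc13-4 overexpression hardly registers in that design, yet increases release strongly after just one day of G418, which leaves about 90% of cells expressing. Presumably the drug removes untransfected cells that dilute the signal, although it may boost expression per cell too.

Make sure both vectors have the mammalian neo cassette, and start with at least twice the cells. Add 0.6 mg/ml G418 to both cultures 24 hours after electroporation. A day later, assay matched numbers of live cells, with buffer-only wells for spontaneous release.

Is success guaranteed? No, because a gain with Munc13-4 need not carry over to Doc2α. To find out, keep an untreated half of each transfection and compare survival, percentage positive and replicate release. This tests the benefit but leaves its cause open. If enrichment is weak, adjust the dose or delivery before believing a negative. Use selection unless your effect is plain without it.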